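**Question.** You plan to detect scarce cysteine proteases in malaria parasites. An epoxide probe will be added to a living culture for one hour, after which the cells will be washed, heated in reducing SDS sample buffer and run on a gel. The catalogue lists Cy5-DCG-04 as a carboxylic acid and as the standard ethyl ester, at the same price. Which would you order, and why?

**Model answer.** Rare targets and a reagent bearing a removable entry group suggest a risk of background. If nothing removes the group, the reagent can label unintended proteins. In detergent extracts, this ester can give mostly nonspecific bands, probably because the acid is positioned better in the active site. An hour's hydrolysis in 10 mM NaOH and 10% DMSO can help there.

Here, however, labelling happens before lysis. The probe must cross membranes, which the ester assists and a charged carboxylate hinders, and the living cells supply esterases to release the acid inside. I would order the standard ester, add it from DMSO stock without pretreatment, and identify proteases by inhibitor competition as usual.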